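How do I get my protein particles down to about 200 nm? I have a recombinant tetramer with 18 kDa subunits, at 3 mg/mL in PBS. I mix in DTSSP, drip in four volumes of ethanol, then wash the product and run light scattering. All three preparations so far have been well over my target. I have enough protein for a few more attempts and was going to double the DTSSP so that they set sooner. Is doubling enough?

Best answer: Doubling could make them bigger. DTSSP present during desolvation can increase diameter as its dose rises, probably by tying together clusters that would otherwise separate. Add your ethanol with no crosslinker in the vial. Collect the particles at 15,000 × g for 15 minutes, sonicate them into amine-free buffer, and then fix with 5 mM DTSSP for an hour at 4 °C before quenching with Tris. This trend rests on one protein, so compare sizes with your old preparations, and check recovery in case the unfixed cores redissolve.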